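A reagent that recognizes one version of a molecule may be blind to its close relatives, and blindness looks exactly like absence. Users of our blot imagers may know the fly protein Mmp1, which is made in several splice forms. An antibody catalogued against a domain common to them misses one, probably because it really binds a variable stretch just beyond. Only testing each form reveals the gap. Please bear this in mind when booking confocal time for projects like the following.

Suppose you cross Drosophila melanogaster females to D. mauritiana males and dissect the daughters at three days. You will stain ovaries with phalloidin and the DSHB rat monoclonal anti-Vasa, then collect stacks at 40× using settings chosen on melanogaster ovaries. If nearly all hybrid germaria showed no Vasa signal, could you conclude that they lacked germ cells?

Here too, one antibody is trusted to cover several versions, and any that it misses will drop out of the count. The two species' Vasa proteins correspond to the splice forms, and the label "anti-Vasa" to the catalogue entry. Germ cell loss could be overstated. Because these versions come from different parents, the parental flies provide your test samples.

There are specific grounds for suspicion. This monoclonal detects melanogaster Vasa but not D. simulans Vasa, and in a melanogaster–simulans cross only the simulans protein is detectable from the germarium through stage 3. Occupied germaria can thus look empty. Whether mauritiana hybrids behave similarly needs checking. Before claiming loss, obtain an antibody that stains germaria of both your parental species, and co-stain hybrids with it and the monoclonal. Germaria positive only with the new antibody would expose the misses. Base your counts on that antibody.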